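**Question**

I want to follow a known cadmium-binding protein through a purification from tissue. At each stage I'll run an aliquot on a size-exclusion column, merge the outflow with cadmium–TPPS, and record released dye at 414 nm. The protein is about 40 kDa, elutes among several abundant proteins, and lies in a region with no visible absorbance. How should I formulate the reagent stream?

**Best answer**

Many would worry about haem absorbing near 414 nm, but your region is colourless. Consider instead that your reporter must work amid a mass of sample material. Such material can silence a readout that behaves perfectly in buffer. Caterpillar secretions, for instance, trigger peroxide production in rice leaves while dimming the light-producing assay for it, so the response looks absent.

Your target and its neighbours can all bind the TPPS that gets released, shifting it toward the 432 nm band of the cadmium complex. The 414 nm peak shrinks or vanishes, and you might discard a pool containing your protein.

Put SDS in the reagent to suppress that binding. Start with 50 mM HEPES–NaOH at pH 8.0, 2 µM TPPS and 6 µM cadmium sulfate, adding 0.1% SDS last. Keep the column detergent-free. Merging dilutes the SDS and may change the pH, so verify at your flow ratio that the complex is stable and that free dye still reads at 414 nm with protein present.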